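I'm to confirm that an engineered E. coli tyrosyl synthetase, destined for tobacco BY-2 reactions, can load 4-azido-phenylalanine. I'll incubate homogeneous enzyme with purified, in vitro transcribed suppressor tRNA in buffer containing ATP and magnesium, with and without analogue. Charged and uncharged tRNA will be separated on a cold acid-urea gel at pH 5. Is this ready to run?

The familiar worry is losing the amino acid during electrophoresis, but the cold, acidic gel protects that bond.

I do notice that I'm judging a catalyst by withholding its substrate. That reasoning fails whenever something else present can do the same work. Mutant marrow cells, for instance, can regain some DNA methylation without a rescue gene, probably through their own residual enzyme. In BY-2 lysate, this analogue and tRNA give suppression without added synthetase, probably through tobacco enzymes, so there I'd need an increase over a synthetase-free reaction.

But that requires a second source of charging activity, and these tubes contain no lysate. Buffer, ATP and a purified transcript cannot do the job themselves. I'll run the two conditions as planned, load them in adjacent lanes, and read an analogue-dependent shift to the slower, charged band as evidence that my enzyme works.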